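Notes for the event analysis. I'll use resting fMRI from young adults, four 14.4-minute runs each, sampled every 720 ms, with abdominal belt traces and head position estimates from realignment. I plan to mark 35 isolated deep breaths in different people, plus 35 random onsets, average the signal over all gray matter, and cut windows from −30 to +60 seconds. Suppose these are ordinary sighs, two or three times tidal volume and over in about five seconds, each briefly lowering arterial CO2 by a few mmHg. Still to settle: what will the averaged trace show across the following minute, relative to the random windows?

The signal begins with extra CO2 leaving the lungs. Blood carrying less CO2 reaches the brain several seconds later, and arterioles constrict over several more. Flow falls by roughly 3% per mmHg while oxygen consumption changes little, so venous deoxyhemoglobin rises and the BOLD signal drops. CO2 is then replenished over subsequent breaths, more slowly if a pause follows the sigh, so the response far outlasts the breath. Because it occurs throughout gray matter, spatial averaging preserves it while suppressing local fluctuations.

At acquisition, the sigh also moves the head, and chest expansion shifts the magnetic field, producing both real and apparent displacement. To account for the trace, these artifacts would need to push most gray matter in one direction for tens of seconds. Instead, they are concentrated around the breath, spin-history effects fade within a few seconds, and edge effects of opposite sign partly cancel. Motion may distort the first few points but is unlikely to create a delayed, broad trough. The realignment traces should show displacement subsiding well before the signal minimum.

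In the final average across people, differences of a few seconds in onset marking and circulation time will round off the response. They would need to approach its roughly 20-second width to erase it. Unrelated fluctuations, meanwhile, shrink about sixfold across 35 events.

The sigh-locked average should therefore show a small, brief rise in roughly the first five seconds, reflecting early circulatory and neural effects of the breath, followed by a larger, prolonged fall. As rough estimates, the trough should arrive 12–20 seconds after onset, reach 0.5–1% below baseline, and resolve by 30–45 seconds, possibly with a slight overshoot. The random windows should average nearly flat, and the two traces should have converged by 60 seconds. The trough is best read as the vascular response to lowered CO2.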